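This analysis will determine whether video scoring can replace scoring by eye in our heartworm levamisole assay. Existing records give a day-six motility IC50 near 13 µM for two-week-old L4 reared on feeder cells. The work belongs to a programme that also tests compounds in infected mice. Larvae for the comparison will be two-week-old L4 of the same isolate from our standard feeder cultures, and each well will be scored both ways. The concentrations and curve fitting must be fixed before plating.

The drug sensitivity of heartworm L4 can depend strongly on where they developed. Cultured larvae remain motile but stunted, and host-reared larvae may keep moving at concentrations far above the cultured IC50. Carrying a cultured value over to larvae from mice therefore calls for a series extending two to three logs higher, within solubility.

Here both the reference and the test larvae come from the same culture system. The historical IC50 applies, and the series will be centred on it as usual.

Larvae will receive vehicle or 1, 3, 6, 12, 25, 50 or 100 µM levamisole. For each scoring method, day-six percentage immotile at concentration C will be fitted as bottom + (top − bottom) × C/(IC50 + C). An estimate will require observations on both sides of 50%, and will be marked approximate if the upper plateau is missing. Agreement will be reported as the ratio of the paired IC50s across independent runs, with a confidence interval. Conclusions will apply to cultured L4.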